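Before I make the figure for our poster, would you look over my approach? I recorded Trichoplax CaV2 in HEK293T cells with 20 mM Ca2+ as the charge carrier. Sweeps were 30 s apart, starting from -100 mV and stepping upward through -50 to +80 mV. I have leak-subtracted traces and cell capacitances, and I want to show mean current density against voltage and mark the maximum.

Your approach is fine. Ascending steps mislead with this channel when Ba2+ carries the current, because responses then decline pulse by pulse despite long rests, unless each step directly follows 50 ms at -200 mV. You used Ca2+, in which responses are stable at your 30 s spacing, so you need no prepulse or new recordings.

After your normal quality checks, divide each sweep's peak by that cell's capacitance, average across cells at each voltage, and plot the means with error bars. The largest inward current should fall near +20 mV.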